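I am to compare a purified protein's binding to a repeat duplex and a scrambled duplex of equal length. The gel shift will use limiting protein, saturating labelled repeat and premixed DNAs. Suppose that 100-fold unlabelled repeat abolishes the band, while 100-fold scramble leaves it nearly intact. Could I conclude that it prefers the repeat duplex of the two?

An abundant rival for a scarce partner makes me pause. On test strips, surplus labelling antibody can weaken the line, probably by occupying sites that the capture antibody needs. Similarly, excess weak DNA can draw protein off a probe and hide its selectivity.

That error requires the scramble to remove the band, though, and here the band would survive. Abundance works in the scramble's favour, so it cannot explain the scramble losing. The unlabelled repeat would show that competition was working, and both DNAs in my claim are in the tube.

I would take the usual reading and report a clear preference for the repeat duplex over this scramble.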